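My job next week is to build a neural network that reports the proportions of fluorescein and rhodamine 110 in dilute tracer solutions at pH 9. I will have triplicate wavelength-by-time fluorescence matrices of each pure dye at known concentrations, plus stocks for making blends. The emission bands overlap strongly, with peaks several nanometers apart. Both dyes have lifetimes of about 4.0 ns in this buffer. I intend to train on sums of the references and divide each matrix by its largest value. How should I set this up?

I should think about normalization first. I know that a network trained on summed references can pass synthetic validation and still nearly miss a component in real mixtures when each matrix gets a single scale factor. That is known from aqueous elastin and flavin mixtures, whose spectra are similar but whose lifetimes differ. The intensity pattern across wavelengths probably misleads the network there. Scaling each channel's decay to 1 and dropping dim channels can help because the decay shapes still distinguish the components.

My dyes both decay in about 4.0 ns, however. There is no useful lifetime contrast for the network to overlook. Their spectral offset is what tells them apart, and scaling each channel separately would erase it, leaving almost identical inputs for every blend. Whole-matrix normalization is the right choice.

I will correct the background, keep 10 ns from each decay's peak, and bin to 100 ps and 1.02 nm. I will divide each reference by its concentration, then form sums in fraction steps of 0.1 across all replicate combinations. Each finished sum gets divided by its largest value, and those matrices become the training set. Measured blends get the same background correction, window, binning and normalization.

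I still want the accuracy figure to come from real solutions, since testing on sums of my training references cannot show how a real blend departs from them. I will pipette three to five known blends, including one with only a little rhodamine 110 and one where it dominates, and score the network on those. Lifetime phasors would add little, because both dyes would land in almost the same place. If the known blends come out wrong, I will check solvent, background and dye interactions, then try remeasuring the references.

I am going ahead with one scale factor per matrix, as planned.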